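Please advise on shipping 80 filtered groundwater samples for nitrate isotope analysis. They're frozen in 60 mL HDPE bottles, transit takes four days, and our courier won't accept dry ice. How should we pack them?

Use frozen gel packs in two thick-walled foam coolers, with 40 bottles each. Freeze everything at −20 °C or colder for 48 hours, and allow about 6 to 8 kg of packs per cooler, covering all sides. Tighten the caps, double-bag the bottles with absorbent material, fill every gap and tape the lids. Ship on Monday, warn the lab, and enclose a sample list with concentrations.

Some thawing is possible over four days, but nitrate in 0.2 µm filtered groundwater generally tolerates it if kept cold. Ask the lab to record the arrival condition and refreeze promptly.

In hot weather, or with appreciable nitrite or ammonium, use a vacuum-insulated shipper with −20 °C phase-change packs. Don't acidify, since any nitrite can turn into nitrate, and keep backups if you have them.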